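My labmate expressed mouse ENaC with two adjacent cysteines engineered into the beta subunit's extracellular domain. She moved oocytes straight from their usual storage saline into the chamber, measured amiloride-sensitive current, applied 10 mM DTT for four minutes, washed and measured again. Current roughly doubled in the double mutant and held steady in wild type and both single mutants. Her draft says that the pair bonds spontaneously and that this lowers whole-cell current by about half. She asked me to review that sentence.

Her sentence can stand. Crosslink effects can become inflated when peroxide is used to form the bond, because it may also inhibit through an unpaired cysteine in a way that DTT cannot reverse. In that setting, single-mutant corrections and a brief pulse of dilute copper help isolate the link's contribution. These oocytes went directly from saline to DTT and never met peroxide. Her estimate comes entirely from current gained on reduction, and that gain required both cysteines.

She should finish with the ordinary paired analysis. For each oocyte, she divides amiloride-sensitive current before DTT by that after DTT and subtracts the ratio from one. She then reports the mean and its uncertainty beside the three controls. A doubling corresponds to about 50% inhibition relative to the reduced state, and the steady controls leave no background change to remove. No additional reagent is needed for this claim.

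She should keep the words "whole-cell current," since inhibition per channel also depends on the fractions bonded before and after DTT.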